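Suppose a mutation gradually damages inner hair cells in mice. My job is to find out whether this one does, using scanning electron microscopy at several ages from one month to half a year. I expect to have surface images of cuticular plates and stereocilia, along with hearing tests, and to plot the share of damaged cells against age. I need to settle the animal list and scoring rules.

I should collect wild types at every age and give plates and bundles their own scores. That means at least three cochleas per genotype per age, alike in colony, handling, position and imaging angle.

A single young reference could manufacture progression. Wild-type inner hair cell plates in one FVB/NJ colony grow large and knobbed by four months, although the mice apparently hear well. Two-dimensional area then can't distinguish them from diap3-related swelling. Whether this is normal aging or pathology specific to the strain or its housing remains open, as does whether our colony shares it. A combined score would also blur things: in diap3 overexpressors, bundle fusion tracks lost brainstem response amplitude, while plate enlargement doesn't.

I'll first try my criteria blind on wild types. Few flagged plates throughout means routine scoring stands. Many at one to two months means reviewing criteria and preparation, then repeating. Many only in older mice means an age-related change, cause unspecified. Then I'll compare plate interiors between same-age genotypes in matched radial sections by transmission electron microscopy, a feasible step though unvalidated for separating older groups. In that event, I'll blame the mutation only on evidence beyond enlargement.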